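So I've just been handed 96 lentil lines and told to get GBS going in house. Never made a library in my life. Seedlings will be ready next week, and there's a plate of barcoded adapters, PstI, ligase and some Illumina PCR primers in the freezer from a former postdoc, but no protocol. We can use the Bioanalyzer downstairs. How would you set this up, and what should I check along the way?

I'd use single-enzyme PstI GBS, following Elshire and colleagues (2011), and pilot eight samples first. Before starting, find the barcode map and adapter concentrations, and confirm PstI overhangs. You also need a common adapter, which may already be in the wells. Order records should tell you. If it's a Y-adapter for MspI, buy MspI and follow Poland and colleagues (2012).

1. Extract from young leaves, quantify by fluorescence, and check integrity and a trial digest on a gel.
2. Digest 100 ng with 10 units of PstI in 20 µl for two hours at 37°C.
3. Ligate in 50 µl with fresh ligase buffer for an hour at 22°C, then heat at 65°C for 20 minutes. In the pilot, try roughly 0.5, 1.5 and 3 ng total adapter.
4. Pool 5 µl per sample, keeping adapter doses separate, and clean with 1x beads.
5. Amplify for 16 to 18 cycles with 30 second extensions, then clean with 0.8x beads.
6. On the Bioanalyzer, look for a broad hump around 200 to 500 bp. A spike near 130 bp is adapter dimer, so reduce adapter and clean again.
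7. Run the full plate at the best dose, aiming for two million reads per line. Ask the facility about PhiX and primer compatibility.

Include a water blank in the pilot, and freeze spare leaves for repeats. A strong peak near 90 bp before the final cleanup, absent from the blank, could be mispriming on mitochondrial DNA. That's a common bean problem and may not apply to lentil. If you see it, test annealing and extending together at 72°C, and washing ground leaf in buffer with 0.5% Triton X-100 before lysis to deplete organelle DNA.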